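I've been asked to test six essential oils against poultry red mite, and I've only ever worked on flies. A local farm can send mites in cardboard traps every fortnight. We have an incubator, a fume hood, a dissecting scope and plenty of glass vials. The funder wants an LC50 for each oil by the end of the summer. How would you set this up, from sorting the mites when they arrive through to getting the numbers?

I'd use a coated-vial contact assay, much like a bottle assay for flies.

- Chill the traps briefly and sort over a tray standing in soapy water. Use a fine brush to pick active, fed adult females. Hold them at about 25°C and 70% humidity, and test at a fixed age within a week of collection.
- Dissolve each oil in acetone, add 0.5 mL to a 20 mL vial, and roll it dry in the hood for a short, fixed time, since the oils evaporate too.
- Find the range with tenfold steps from 0.001 to 1%, then use five or six concentrations spanning roughly 10 to 90% kill.
- Add 20 mites per vial, with three vials per concentration, acetone controls and a positive control such as thymol. Cap tightly and incubate in darkness.
- At 24 hours, count mites as dead if they don't move when prodded.

Repeat on three deliveries, ideally testing all six oils each time. Fit probit or logistic curves and report LC50s in µg/cm² with 95% confidence intervals. Apply Abbott's correction for control mortality of 5 to 20%, and repeat anything higher.

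Closed vials measure contact and vapour effects together. For vapour alone, put the oil on filter paper behind fine mesh. If oily glass traps the mites, use treated filter paper instead.

Use the first delivery for practice and range-finding, ask what the farm has sprayed, and freeze all waste, as escapees bite.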